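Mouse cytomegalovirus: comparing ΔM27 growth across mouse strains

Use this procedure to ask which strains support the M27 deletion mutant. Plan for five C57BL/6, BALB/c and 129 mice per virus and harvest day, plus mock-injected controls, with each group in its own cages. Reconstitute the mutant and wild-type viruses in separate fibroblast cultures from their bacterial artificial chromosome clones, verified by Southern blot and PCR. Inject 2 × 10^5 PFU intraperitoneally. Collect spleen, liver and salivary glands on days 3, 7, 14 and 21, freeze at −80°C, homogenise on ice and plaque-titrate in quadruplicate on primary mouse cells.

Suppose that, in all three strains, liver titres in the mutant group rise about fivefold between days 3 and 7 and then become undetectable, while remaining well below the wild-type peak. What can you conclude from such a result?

My first question is whether those plaques really are mutant, since a little wild-type virus could mimic weak growth. But the viruses come from verified clones, reconstituted separately, and the groups are caged apart. Contaminating wild type should also tend to reach the salivary glands and persist there, particularly in BALB/c mice. Carryover on the homogeniser would more likely give scattered positives, including in mocks, than the same time course in three strains. I think contamination is unlikely, and PCR on a few plaques would settle it.

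Next I consider what the homogenate does to the assay. Liver material can harm monolayers at low dilution, and carried-over interferon could inhibit this interferon-sensitive mutant. To create the rise, inhibition would need to hide roughly four-fifths of the day 3 plaques despite dilution, which seems unlikely if counts scale with dilution. Freezing losses should be similar across harvests, and leftover inoculum would decay over these days.

I would conclude that all three strains support limited, transient replication of ΔM27 in the liver, after which it falls below detection. M27 is therefore dispensable for some growth but needed for wild-type titres. Undetectable infectious virus does not exclude latent genomes.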